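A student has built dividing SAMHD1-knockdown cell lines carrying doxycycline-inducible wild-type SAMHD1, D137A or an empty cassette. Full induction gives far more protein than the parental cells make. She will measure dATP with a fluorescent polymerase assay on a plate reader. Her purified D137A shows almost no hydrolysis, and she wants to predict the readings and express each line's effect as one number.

Begin with what sets the size of a pool.

1. At steady state, synthesis equals removal. In a deliberately simple model, dATP is made at rate S and removed at rate cP, where P is the pool and c covers DNA replication and background breakdown. The empty-cassette pool is E = S/c.

2. Wild type adds a removal term wP, giving W = S/(c + w). A mutant likewise gives M = S/(c + m).

3. Predicting M = E amounts to assuming that m is zero inside the cell. The purified assay does not establish that. D137A damages allosteric activation and tetramerization but leaves the catalytic site in place. High protein concentration, plentiful GTP or leftover endogenous subunits might compensate, although these explanations are untested.

4. If m lies between zero and w, then W < M < E. She should therefore expect an intermediate D137A reading.

5. None of those influences would repair a broken active site. A line expressing the catalytic mutant D207N at the same protein level supplies the true null, and she should add one.

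6. Dividing the mutant's drop by the wild-type drop gives the retained depletion, R = (E − M)/(E − W). It is zero without depletion and one with wild-type depletion.

7. Substitution gives R = (m/w) × (c + w)/(c + m). Even in this model, R differs from the fraction of catalytic activity, m/w.

She should estimate R and its uncertainty from independent inductions, compare D137A with both reference lines, and confirm that D207N is near zero. LC-MS/MS can verify the order. Reducing doxycycline tests the role of abundance, while a knockout background tests help from endogenous protein. Downstream phenotypes need their own assays.

The algebra cannot supply m. Experimental support is narrow and varies among laboratories, so she should run a pilot induction before relying on the prediction.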